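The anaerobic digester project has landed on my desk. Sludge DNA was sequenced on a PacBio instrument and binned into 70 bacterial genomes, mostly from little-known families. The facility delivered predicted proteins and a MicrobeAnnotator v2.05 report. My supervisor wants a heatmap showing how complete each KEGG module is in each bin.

Accurate long reads give me good proteins, but the annotation rules are the same as for isolates. When a KOfam profile has no bit score threshold, this program counts every match, however feeble. Plotting the report directly could show pathways that do not exist.

Above all, I must drop every KO that lacks a numeric threshold in the facility's KOfam release. Any I need can return if the hit reaches the lowest score among that profile's own source sequences. Otherwise, modules relying on them will be shaded as unassessed. Other hits stay if they pass their thresholds.

Unfamiliar families also lose real homologs to strict cutoffs. I will rerun the search unfiltered and annotate a leftover protein only when all its hits with at least half the threshold score and an e-value no greater than 1e-5 agree on one KO. I expect roughly a tenth more annotations.

The heatmap will use each protein's accepted hit with the smallest e-value. Those relaxed cutoffs are a heuristic, so I will inspect alignments behind any striking changes.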